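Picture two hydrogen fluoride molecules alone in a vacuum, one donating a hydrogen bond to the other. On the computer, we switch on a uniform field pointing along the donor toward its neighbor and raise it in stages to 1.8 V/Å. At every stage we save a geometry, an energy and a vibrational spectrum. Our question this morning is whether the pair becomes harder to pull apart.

Begin by putting the separated molecules in the very same field as the pair. Let each align and relax, add their energies, and subtract the dimer's energy. That difference is your binding energy, deformation and reorientation included, and when it rises the bond is stronger. Why keep the field on? Because pulling molecules apart does not switch it off. Use zero-field monomers and you will mistake their individual stabilization for attraction.

Take CCSD(T) energies to the basis set limit, keep the axes fixed, and follow the linear dimer, even at zero field, so that you compare one conformer.

Some of you would rather just measure the gap between the molecules. Unfortunately, it stays nearly level up to about 2 V/Å while the well gets deeper.

For a second opinion, watch the donor H–F stretch move to lower frequency. Run a control, because a lone molecule already shifts by roughly 80 cm⁻¹ per V/Å. Above about 0.5 V/Å, the red shift follows binding qualitatively. Near that loosely established boundary, it can promise strengthening that has not happened. Plot one against the other, and believe the energy when they part.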